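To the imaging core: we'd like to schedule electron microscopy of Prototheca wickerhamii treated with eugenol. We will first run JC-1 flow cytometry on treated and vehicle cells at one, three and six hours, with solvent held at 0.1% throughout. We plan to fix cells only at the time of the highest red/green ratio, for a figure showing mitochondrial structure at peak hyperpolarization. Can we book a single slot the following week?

Solvent damage might be the first thing a referee asks about, but your matched vehicle covers it.

Before booking, consider that you are letting an unverified proxy both choose the sample and name its condition. A reporter's usual meaning may not hold in a different organism, and later measurements inherit any error. We could give you excellent pictures captioned "hyperpolarized" of mitochondria that had actually lost potential, and nothing in the images would correct the caption.

In P. wickerhamii, the depolarizing control CCCP can itself raise the JC-1 ratio. This is thinly documented and unexplained, but it means that your peak may show only a perturbation of unknown direction.

Please book after a pilot with vehicle, eugenol and several CCCP concentrations stained together, including unstained backgrounds. Use "hyperpolarization" only if CCCP clearly lowers the ratio and another probe, passing its own uncoupler control, confirms the eugenol effect. If CCCP leaves the ratio level or raises it, fix treated and vehicle cells at all three times, since damage can occur without a JC-1 response, and label the panels by exposure time alone.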